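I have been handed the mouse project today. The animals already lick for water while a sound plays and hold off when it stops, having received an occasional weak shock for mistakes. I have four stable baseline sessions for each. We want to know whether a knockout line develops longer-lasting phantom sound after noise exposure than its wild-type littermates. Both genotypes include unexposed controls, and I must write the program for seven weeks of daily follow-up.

Those baselines were recorded while mistakes could still bring a shock. If I remove that consequence, suppression will fade, controls will cross their cutoffs, and a genotype that unlearns faster could look more prone to tinnitus. I will therefore keep every mouse's current and schedule unchanged, punishing at most half of silent licks, with a ceiling of ten shocks per session. Tinnitus-like licking can persist under such light punishment. That evidence comes from rats, so I will check that unexposed mice of both genotypes remain within their cutoffs every week.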